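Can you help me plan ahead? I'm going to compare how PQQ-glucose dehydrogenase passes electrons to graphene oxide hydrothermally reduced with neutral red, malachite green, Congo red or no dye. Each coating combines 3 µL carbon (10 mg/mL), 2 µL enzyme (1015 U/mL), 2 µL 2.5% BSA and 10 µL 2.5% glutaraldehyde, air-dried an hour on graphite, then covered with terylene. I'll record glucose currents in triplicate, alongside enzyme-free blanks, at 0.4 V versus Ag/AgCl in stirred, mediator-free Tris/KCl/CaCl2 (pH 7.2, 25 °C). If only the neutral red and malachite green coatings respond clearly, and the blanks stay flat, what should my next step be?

The obvious reading is that the neutral red and malachite green materials connect the enzyme electrically to the electrode, while the other two do so poorly.

That would be undone if drying and crosslinking left working enzyme on only two coatings. However, each receives about 2 U, which at two electrons per glucose could support roughly 6 mA under assay conditions. A clear microamp response needs well under 1% of that. The silent coatings would therefore have to lose nearly all their activity, despite sharing the same enzyme, protective BSA, glutaraldehyde and retaining membrane with the successful ones. Moderate differences in survival could shift the ranking of the two responders, but are unlikely to produce an all-or-nothing split.

The electron-transfer reading holds, so take those two materials forward. Run glucose calibrations to obtain sensitivity, maximum current density and apparent Km, then record cyclic voltammograms with and without glucose, including enzyme-free coatings, to find the catalytic onset and see whether dye-derived redox groups carry the electrons.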